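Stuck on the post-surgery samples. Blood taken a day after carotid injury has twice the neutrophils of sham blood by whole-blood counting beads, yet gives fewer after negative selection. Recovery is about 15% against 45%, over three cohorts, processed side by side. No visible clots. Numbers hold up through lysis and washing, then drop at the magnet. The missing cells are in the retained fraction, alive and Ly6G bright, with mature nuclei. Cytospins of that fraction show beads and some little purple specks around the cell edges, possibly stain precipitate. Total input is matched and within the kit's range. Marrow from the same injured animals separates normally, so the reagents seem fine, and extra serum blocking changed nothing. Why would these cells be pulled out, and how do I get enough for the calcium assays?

Those purple specks are probably platelets. Mouse blood neutrophils often carry some even without surgery, which lowers their recovery by negative selection. Vascular injury promotes further binding through P-selectin and PSGL-1, so a cocktail antibody that recognises platelets, such as anti-CD49b, would drag the neutrophils onto the magnet. That also explains why marrow separates normally and serum blocking fails. Less likely, activated neutrophils are binding the beads directly.

1. Confirm it by staining whole blood and both fractions for Ly6G and CD41, alongside sham. Expect CD41-positive neutrophils concentrated in the retained fraction. Include a separation with beads but no cocktail, where continued loss would indicate direct sticking, and ask the manufacturer whether any antibody targets platelets.
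2. Limit further binding by drawing cleanly into EDTA with about 1 µM prostaglandin E1. Before lysis, dilute the blood, spin at 150 to 200 g for ten minutes at room temperature and remove the platelet-rich supernatant, sparing the buffy coat. This removes only free platelets.
3. Loosen existing complexes with 5 mM EDTA for about ten minutes, since P-selectin binding needs calcium. Wash away the released platelets and keep 2 mM EDTA through separation. If needed, try an unconjugated P-selectin blocking antibody, provided your beads don't capture it. Avoid anti-PSGL-1, which can signal.
4. If recovery stays poor, make a biotinylated cocktail without platelet targets, such as CD3, CD19, NK1.1 (strain permitting), CD115, Siglec-F and Ter119, with streptavidin beads. If the beads themselves stick, use a density gradient and accept lower purity.

Depleting platelets with anti-GPIbα before bleeding can improve yield from ordinary donors, but I'd avoid it here. It risks bleeding at the wound, and platelets are part of the injury response you are measuring.

Treat sham blood identically, wash out the inhibitors, and allow 20 to 30 minutes in calcium-containing buffer during dye loading. Check on sham cells that the new method preserves the agonist response, because both EDTA and prostaglandin can blunt it.

Your safest fallback is to skip selection and measure calcium by flow in lysed blood, gating on Ly6G and comparing CD41-positive and negative cells. That is worth doing anyway, since your earlier preps probably excluded the neutrophils most affected by injury.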